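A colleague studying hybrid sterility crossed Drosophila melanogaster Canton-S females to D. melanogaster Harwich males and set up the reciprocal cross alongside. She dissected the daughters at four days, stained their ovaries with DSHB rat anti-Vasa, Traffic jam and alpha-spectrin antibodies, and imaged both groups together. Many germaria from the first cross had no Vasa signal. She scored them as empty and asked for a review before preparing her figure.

Her antibody is appropriate. It becomes misleading in melanogaster–simulans hybrids, because it does not bind simulans Vasa, and that is the only form detected in their germaria and youngest egg chambers. Here, both Canton-S and Harwich are melanogaster strains. Whichever vasa allele a daughter expresses, she makes a protein that the monoclonal recognizes. There is no reason to buy another antibody or repeat the experiment, and the analysis can proceed in the ordinary way.

1. She should confirm that germaria from the reciprocal cross stained clearly in the same batch. This shows that fixation, antibody penetration and detection worked.
2. She should compare the groups at matching settings and inspect the full depth of each germarium, so that a few surviving cells are not overlooked in another focal plane. Coding the files will keep the scoring blind.
3. She should count a germarium as occupied when it contains any Vasa-positive germ cell. For negatives, her existing channels provide the usual confirmation. Traffic jam shows the somatic cells, and alpha-spectrin should show neither round spectrosomes nor branched fusomes.
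4. If she also wants stem cell numbers, she should require a spectrosome together with contact with the niche. Location at the tip is insufficient, since a differentiating cell may have moved there.
5. She should divide the occupied germaria by all those scored in each cross, keeping track of which female each came from. The legend should identify the antibody and explain whether rudimentary ovaries were included, because counting only developed ovaries would understate the loss.

Provided those routine checks are satisfactory, her reading stands. The unstained germaria can be reported as lacking germ cells, and she can make the figure from the images she already has.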